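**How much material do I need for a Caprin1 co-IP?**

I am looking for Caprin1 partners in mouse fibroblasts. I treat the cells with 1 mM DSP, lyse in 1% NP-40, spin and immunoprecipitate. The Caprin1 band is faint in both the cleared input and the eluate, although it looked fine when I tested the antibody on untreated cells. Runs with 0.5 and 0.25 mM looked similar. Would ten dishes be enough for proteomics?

**Best answer:** Your band is already faint in the cleared input, so the loss precedes the beads. Caprin1 belongs to large RNA-protein assemblies, which DSP may be stitching into networks that you spin away. More dishes would mostly feed the pellet. Your three doses span only fourfold, while the usable dose could be a hundredfold below where you began.

Try 10 µM, within a series of 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Treat equal numbers of washed cells in equal volumes of PBS for 30 minutes at room temperature, then quench for 15 minutes in 20 mM Tris, pH 7.5. After lysis, blot matching cell equivalents of pellet and supernatant under reducing conditions for Caprin1 and its partner G3BP1. Divide pellet signal by soluble signal, and keep the highest dose before either ratio climbs clearly above the untreated one.

I am borrowing this range from FMRP, so it may differ for Caprin1. Check that your chosen dose produces larger species on a non-reducing gel, and see whether it recovers more G3BP1 than no DSP does.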